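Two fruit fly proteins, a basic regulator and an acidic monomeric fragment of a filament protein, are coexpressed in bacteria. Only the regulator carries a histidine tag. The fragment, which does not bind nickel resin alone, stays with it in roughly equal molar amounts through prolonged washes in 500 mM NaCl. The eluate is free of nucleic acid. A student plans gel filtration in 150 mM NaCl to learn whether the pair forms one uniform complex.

Proteins co-elute as a complex only if their contact withstands dilution at the running buffer's salt concentration.

**When would 150 mM NaCl be too much?** It is excessive when salt screens a weak, charge-driven contact. Such pairs may need about 5 mM.

**Does that describe this pair?** It does not. The untagged fragment stayed bound through long washes at 500 mM, so the interaction tolerates salt.

**How should the student proceed?** The student should run at 150 mM as planned and look for one symmetrical peak containing both proteins on SDS-PAGE, ahead of either protein alone.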